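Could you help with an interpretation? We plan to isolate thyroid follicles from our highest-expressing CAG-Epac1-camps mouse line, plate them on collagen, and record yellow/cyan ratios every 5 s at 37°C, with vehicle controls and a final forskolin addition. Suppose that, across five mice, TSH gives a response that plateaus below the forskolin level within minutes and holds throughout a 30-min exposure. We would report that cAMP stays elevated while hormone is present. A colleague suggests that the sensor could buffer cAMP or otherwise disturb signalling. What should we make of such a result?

Let's imagine that we reported sustained cAMP and were wrong, and ask what could have held the ratio steady. One candidate is saturation: cAMP could peak and then fall a long way while the sensor remained full. But forskolin takes the signal beyond the TSH plateau, so the sensor has room to respond. With the same cells showing that extra response at the end, a substantial fall in cAMP should have been visible. The vehicle traces likewise cover ordinary bleaching and drift.

What those controls cannot see is your colleague's concern, because every cell contains the sensor. Its affinity is in the low micromolar range, and a high expresser might contain roughly micromolar amounts, so it could bind an appreciable share of the cAMP. That could slow the rise or blunt a brief peak. However, a buffer only stores cAMP. Once it has equilibrated, the steady free concentration is set by synthesis and degradation.

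Could stored cAMP fake the plateau after production had stopped? The sensor releases cAMP within seconds, and phosphodiesterases typically clear it over seconds to a few minutes. We would need buffering to stretch that decay well beyond 30 minutes, although the same system settled within minutes on the way up. That is unlikely. Alternatively, the sensor would have to suppress the feedback that normally ends the response. But it contains only Epac1's cAMP-binding region, with no catalytic domain, and free cAMP high enough to hold it partly occupied should also activate PKA and its feedback.

So we should accept the result and report that cAMP stays elevated throughout a 30-minute TSH exposure in these follicles. A lower-expressing line would be useful if we wanted precise onset kinetics, but this conclusion does not depend on one.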